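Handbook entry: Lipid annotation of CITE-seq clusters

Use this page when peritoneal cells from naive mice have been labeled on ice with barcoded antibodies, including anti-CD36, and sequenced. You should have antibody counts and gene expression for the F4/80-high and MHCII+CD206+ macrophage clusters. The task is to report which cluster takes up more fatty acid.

1. Do not rank by CD36 antibody counts or cell size. Both favor residents, although MHCII+CD206+ cells take up more. Cold labeling misses the surface CD36 that MHCII-high cells gain within 20 minutes at 37 °C.
2. Predict from Cd36 and Pparg RNA, supported by flow measurements of intracellular CPT1A and mitochondrial potential, because these follow uptake here.
3. Confirm on fresh cells with 5 µM BODIPY C16 for 20 minutes at 37 °C, pairing subsets by mouse. Markers are only guides, and other tissues or inflammation may change the order.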